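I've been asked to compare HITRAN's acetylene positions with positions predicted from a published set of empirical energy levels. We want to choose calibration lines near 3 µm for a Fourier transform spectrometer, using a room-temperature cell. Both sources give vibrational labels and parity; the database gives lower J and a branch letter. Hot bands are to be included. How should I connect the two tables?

Whatever I use to connect them becomes an assumption that the comparison doesn't test. If an imported identifier is wrong, I subtract values for two different things, and the difference masquerades as inaccuracy.

A branch that makes upper J one too high would raise my prediction by about 2BJ, and I'd reject a perfectly good calibration line. HITRAN2020's main hydrogen cyanide isotopologue has many such wrong branches, with positions, intensities and lower states unharmed. That is unexplained, and says nothing certain about acetylene, but it justifies a check.

First I'll follow the reference codes to the source lists and pair records by exact lower state, wavenumber and intensity alone. I'll try 0.005 cm⁻¹ and a factor of two, then see whether other tolerances change the pairs. Next I'll count conflicting upper labels. For conflicts, or where no source is available, I'll ask which allowed upper level reproduces E″ + ν. A negligible error rate means I can use the labels as supplied; otherwise I'll fix branch and parity. Only then will I join on quantum numbers, with no wavenumber window, so that real position errors remain visible.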